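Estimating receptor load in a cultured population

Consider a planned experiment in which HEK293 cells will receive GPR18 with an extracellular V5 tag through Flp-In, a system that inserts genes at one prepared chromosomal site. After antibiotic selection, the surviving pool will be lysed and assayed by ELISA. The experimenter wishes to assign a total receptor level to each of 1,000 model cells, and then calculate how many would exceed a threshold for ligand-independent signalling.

Most people would begin by dividing the ELISA signal equally among the cells. Flp-In does give uniform expression of some receptors, but GPR18 in HEK293 pools spans a wide range that includes undetectable levels. Equal division erases both the empty cells and the high expressers, and puts every cell on the same side of the threshold.

The spread has no established typical width and must be measured. Fix, permeabilise and stain the pool together with untransfected parental cells, whose signal defines the limit of detection. Permeabilisation matters because GPR18 can be largely intracellular. Locate cells by their nuclei, so that negatives are counted, and plot their intensities.

A lone, narrow positive peak supports equal division. Uniformly faint staining means that detection must improve. For a broad or partly negative population, first try using the measurements themselves. Subtract background, set negative results to zero, sample 1,000 values with replacement, and divide by their mean. Since no validated binding ligand is established for GPR18, keep these relative units, express the threshold in them, and count the cells above it.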